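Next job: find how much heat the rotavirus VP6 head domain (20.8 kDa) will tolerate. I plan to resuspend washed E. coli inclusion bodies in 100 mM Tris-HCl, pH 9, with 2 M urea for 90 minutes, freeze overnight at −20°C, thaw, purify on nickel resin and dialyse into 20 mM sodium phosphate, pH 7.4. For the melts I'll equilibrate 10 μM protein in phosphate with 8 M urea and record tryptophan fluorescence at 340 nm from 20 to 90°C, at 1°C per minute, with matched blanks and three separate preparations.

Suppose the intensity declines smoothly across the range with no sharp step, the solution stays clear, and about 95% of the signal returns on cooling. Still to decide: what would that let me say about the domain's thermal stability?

A melt measures stability only if the protein starts folded, so both urea exposures need examining. The 2 M extraction could loosen the domain, but this is a mild concentration, and dialysis removes it and allows refolding. Native structure needs confirming after recovery from inclusion bodies, yet this step is unlikely to determine the curve.

The 8 M urea present during the melt matters much more. It unfolds most domains of this size at room temperature, leaving no transition to observe. Tryptophan fluorescence falls smoothly and reversibly with heating anyway, because thermal quenching increases. Urea also keeps unfolded chains soluble, which explains the clear solution. An exceptionally resistant fold could give a similar trace, but that is less likely, and intensity at 340 nm alone cannot distinguish the two.

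The result therefore says essentially nothing about thermal stability. It most likely shows quenching in an already unfolded protein, and the 95% recovery does not demonstrate refolding. The melt should be repeated in phosphate without urea, after confirming folding by far-UV circular dichroism, while following ellipticity or the 350/330 nm ratio alongside light scattering. Comparing spectra at 20°C with and without 8 M urea would test the explanation: a shift towards 350–355 nm would indicate unfolding before heating.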